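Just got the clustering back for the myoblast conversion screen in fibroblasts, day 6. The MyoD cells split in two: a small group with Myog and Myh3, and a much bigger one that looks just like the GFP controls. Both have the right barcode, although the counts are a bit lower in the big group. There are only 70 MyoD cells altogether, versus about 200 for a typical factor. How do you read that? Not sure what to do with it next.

I read that as real conversion in a minority, with the rest probably expressing too little MyoD. MyoD also drives cell cycle exit, so good expressers get outgrown, and any fused myotubes are easily lost at straining or capture. That would explain both the low total and the excess of unconverted cells.

I'd check three things in the existing data:

- Compare barcode counts after normalising for total UMIs. Counts that are lower but well above background fit weak expression or silencing, which sorting for high expressers should help.
- See whether the big group also carries other barcodes, or has MyoD counts resembling empty droplets. That would mean ambient misassignment, requiring a stricter threshold.
- Look for early targets such as Des, Cdh15 and Chrna1. Partial induction suggests stalled cells, which often need lower serum.

Next, transduce MyoD alone, grow it in your screen medium and in 2% horse serum, and stain for MyoD and myosin heavy chain on days 3 and 6. MyoD-negative cells point to expression, while bright but unconverted cells point to medium or competence. Plentiful myotubes mean you're losing converters, so harvest around day 3 or use nuclei, after checking barcode recovery.

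Meanwhile, rescore every factor by its fraction of myogenic cells relative to GFP, because averaging could hide other hits that behave like this one.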